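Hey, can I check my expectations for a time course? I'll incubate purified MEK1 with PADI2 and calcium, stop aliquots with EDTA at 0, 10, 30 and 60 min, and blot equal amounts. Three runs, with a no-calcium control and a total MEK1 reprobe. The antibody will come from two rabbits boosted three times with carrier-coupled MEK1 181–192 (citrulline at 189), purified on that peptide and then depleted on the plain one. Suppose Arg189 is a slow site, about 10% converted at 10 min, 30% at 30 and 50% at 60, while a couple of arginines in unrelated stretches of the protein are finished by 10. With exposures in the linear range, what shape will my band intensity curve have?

The obvious expectation is that the band follows Arg189 conversion. Normalised to total MEK1 and to the 60-minute point, that gives about 0, 0.2, 0.6 and 1.0, a nearly straight rise to 30 minutes followed by a gentler climb.

What could undo that is antibody recognising citrulline regardless of its neighbours, since depletion on the plain peptide wouldn't remove it. The fast sites sit in the same band, so they would add a step by 10 minutes, with the slow rise on top. If they bound as well as your site does, the band would be over 80% of its final intensity at the first time point.

For that to happen, though, a substantial share of the purified antibody would have to need little more than the citrulline itself. Anti-peptide antibodies generally depend on several adjacent residues, and citrulline is a small change that offers little binding energy alone. Your purification selects for binding to citrulline within the 181–192 sequence, and the fast sites are in unrelated stretches, so they lack those flanking contacts. Weak binding of that sort also tends to be lost in the washes.

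So I'd expect the straightforward curve to hold: essentially no band at zero or without calcium, then intensities of roughly 1:3:5 at 10, 30 and 60 minutes, bending gently but still rising at the end.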